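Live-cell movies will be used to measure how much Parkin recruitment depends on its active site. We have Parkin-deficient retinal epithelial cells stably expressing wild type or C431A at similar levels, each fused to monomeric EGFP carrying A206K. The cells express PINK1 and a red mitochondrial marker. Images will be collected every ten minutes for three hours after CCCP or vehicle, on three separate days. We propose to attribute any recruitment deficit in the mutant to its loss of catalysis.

The proposed comparison is appropriate. It would be misleading with a self-associating tag, such as GST or Ash, which lets inactive Parkin accumulate through phospho-ubiquitin binding and hides its need for ubiquitination feedback. Both of our constructs carry monomeric EGFP, so that route is absent and the analysis will use the existing lines.

1. Both genotypes will be recorded in the same session with identical illumination and exposure, each with a vehicle control. This prevents differences in acquisition from resembling differences in recruitment.
2. Cells will be selected from the pretreatment frame within a shared range of green intensity. We aim to follow over 100 cells per condition on each day, and will record any lost through death or movement out of the field.
3. An observer unaware of genotype will mark the first frame in which Parkin is visibly enriched on mitochondria. Cells that never show enrichment will remain in the denominator.
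4. The primary outcome will be the number of cells with mitochondrial Parkin at three hours divided by the number scored. The cumulative fraction recruited at each frame will describe the time course.
5. As a continuous measure, we will divide background-corrected green intensity within the mitochondrial mask by total green intensity in each cell, then subtract that cell's pretreatment value.
6. We will calculate the difference between wild type and mutant for each day and show all three differences with their mean, alongside the vehicle results. The day is the unit of replication.

We expect C431A to recruit poorly, because it cannot deposit the ubiquitin that PINK1 phosphorylates to create more docking sites. Such a deficit will be read as evidence that efficient recruitment requires catalysis in these cells. It will not imply that the mutant cannot bind phospho-ubiquitin, and no conclusion about mitophagy will be drawn from localization alone.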